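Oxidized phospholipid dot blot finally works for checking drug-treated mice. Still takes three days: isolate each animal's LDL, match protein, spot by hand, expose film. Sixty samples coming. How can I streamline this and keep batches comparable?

I'd switch to a plasma capture ELISA, which skips LDL isolation and fits sixty samples in duplicate on two plates.

- Coat overnight with an antibody that recognizes mouse apoB at about 5 µg/mL, block with BSA, and titrate plasma around 1:50.
- Detect with biotinylated E06 and streptavidin, avoiding background from mouse IgM. Saturating capture gives signal per particle, approximating your protein matching. If you're checking oxLDL depletion, multiply by plasma apoB to estimate the total per mL, since fewer particles can each be more oxidized.
- First check agreement with your blot on 8 to 10 samples.
- Balance groups across plates, each with the same standard curve and high and low plasma pools.
- Store EDTA plasma with BHT in single-use aliquots at −80°C.

If the methods disagree, keep the LDL isolation, but use a 96-well vacuum manifold and digital imager, with a reference pool in every isolation batch.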